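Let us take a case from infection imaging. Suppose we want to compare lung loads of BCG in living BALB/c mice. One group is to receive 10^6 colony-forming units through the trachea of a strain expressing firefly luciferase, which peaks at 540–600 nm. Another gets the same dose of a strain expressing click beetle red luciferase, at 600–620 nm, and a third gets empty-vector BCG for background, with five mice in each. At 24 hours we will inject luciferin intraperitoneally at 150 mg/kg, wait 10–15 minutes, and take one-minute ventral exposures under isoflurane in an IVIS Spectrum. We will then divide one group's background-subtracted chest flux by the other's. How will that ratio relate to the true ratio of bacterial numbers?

I'll begin with the bacteria. Some inoculum stays in the trachea or is swallowed, but that should affect both groups similarly, and BCG barely multiplies in 24 hours. The true ratio should be near one.

Next, luciferin must reach the lung, enter macrophages and cross the bacterial envelope. Delivery should be comparable, but the two enzymes differ in expression, stability, substrate affinity and turnover. I can't assume equal photons per bacterium, and a severalfold difference either way is plausible.

Those photons then cross several millimetres of blood-rich lung and chest wall. Haemoglobin absorbs strongly below about 600 nm and much less above it, so green and yellow light is largely left behind. Firefly emission shifts redward at body temperature, which narrows the gap, but it still has more to lose. As a rough estimate, the red reporter could gain from tens of percent to a few fold, enough to mimic a real difference in load. Ventral imaging throughout standardises the geometry without cancelling this colour effect, and subtracting the empty-vector signal removes only additive background.

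So my flux ratio will be the bacterial ratio multiplied by relative brightness per bacterium and relative tissue transmission. Transmission will favour click beetle red, overstating its load unless that strain is intrinsically dimmer, and the net factor has to be measured. I would plate lung homogenates straight after imaging and use each strain's in vivo flux per CFU as a calibration, or use the same reporter in both groups.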